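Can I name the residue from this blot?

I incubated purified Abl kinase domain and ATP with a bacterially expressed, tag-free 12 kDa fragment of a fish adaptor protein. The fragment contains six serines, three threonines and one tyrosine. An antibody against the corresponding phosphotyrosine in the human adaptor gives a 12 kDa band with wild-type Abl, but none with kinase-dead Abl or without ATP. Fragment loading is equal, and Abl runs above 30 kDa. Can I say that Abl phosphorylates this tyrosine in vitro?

Best answer: Yes, the usual reading is right here.

An active versus dead comparison becomes ambiguous when the protein in the band has several tyrosines that could be phosphorylated, as with many autophosphorylating kinases. All those phosphates vanish together in the dead control, and an antibody binding the wrong one looks just like an antibody binding the right one. Naming the residue then takes a phenylalanine substitution or mass spectrometry.

Your fragment has only one tyrosine, with no tag to contribute another. Abl may phosphorylate itself, but it runs well away from the band you are reading. You are using a purified tyrosine kinase, and your controls show that recognition depends on both its activity and ATP. There is no competing phosphotyrosine in that band, so you do not need a site mutant to choose among candidates.

Go ahead and report that Abl phosphorylates the fragment at that residue in vitro. Show the loading and both negative controls, identify the antibody, and give the construct boundaries, mentioning the single tyrosine so readers can follow the assignment.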